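A ladder of bands lingering on a gel shows that acid has failed to split a bacterium's lipopolysaccharide, a surface molecule. Treatment sufficient for several strains can leave another's largely intact, possibly because its sugars differ, while more acid, detergent and time succeed. A recipe's success with relatives does not guarantee that it suits a newcomer.

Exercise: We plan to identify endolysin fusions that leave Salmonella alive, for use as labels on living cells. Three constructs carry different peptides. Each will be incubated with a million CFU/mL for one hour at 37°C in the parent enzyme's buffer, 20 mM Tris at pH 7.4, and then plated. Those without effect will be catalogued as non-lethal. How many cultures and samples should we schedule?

Solution: The plan applies an inherited recipe to new variants. Wherever that recipe suits a variant badly, replication merely repeats the underestimate. The parent's buffer is our standard acid treatment, and surviving cells are our lingering ladder. We could catalogue a lethal protein as harmless.

A fusion can spare cells in salt-free Tris at pH 7.4 but kill in HEPES at that pH, or in Tris at 8.0, for unknown reasons. Unlike acid strength, buffer identity cannot be stepped up, so we need a grid.

Schedule both buffers at 20 mM and both pH values, plating neutralised samples at 0, 1, 3, 6 and 12 hours. Three constructs plus a storage-buffer control, in four conditions at five times, make 80 samples. Reserve three independent cultures to confirm any killing, and list the tested conditions beside every non-lethal entry.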